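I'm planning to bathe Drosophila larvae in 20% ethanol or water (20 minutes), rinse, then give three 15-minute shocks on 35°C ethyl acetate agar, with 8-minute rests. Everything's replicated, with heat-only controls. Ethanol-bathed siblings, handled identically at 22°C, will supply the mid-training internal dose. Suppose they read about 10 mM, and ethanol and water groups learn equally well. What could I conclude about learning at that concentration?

The inference depends on the siblings losing ethanol at the same rate as the larvae you train. Larvae take on the temperature of the agar quickly, and yours will spend 45 of the 61 training minutes at 35°C. Warming speeds ethanol metabolism, diffusion into the agar and evaporation, and there is no further bath to replenish it. Heat-only controls cannot reveal that loss.

For brief shocks the difference would be negligible, but by your midpoint the larvae have had about 22 minutes at 13°C above their siblings. As a rough illustration, suppose both start at 20 mM and the siblings fall exponentially to 10 mM. Clearance two to three times faster during heating would leave the trained larvae at about 4 to 6 mM midway, and 1 to 2 mM by the end. The actual kinetics are uncertain, but the error could easily be twofold. It also matters that the last shock would come when little ethanol remains, so learning then could conceal an earlier impairment.

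You could conclude that this ethanol pretreatment did not detectably impair learning under this schedule, but not that learning is unaffected at 10 mM. Your trained larvae probably had substantially less for much of the session. Measure ethanol in siblings given the full 35°C and odour treatment, sampling before training, after each shock and at testing. To test 10 mM itself, shorten the shocks greatly or maintain the dose with ethanol in the agar, and confirm the internal level under those conditions.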